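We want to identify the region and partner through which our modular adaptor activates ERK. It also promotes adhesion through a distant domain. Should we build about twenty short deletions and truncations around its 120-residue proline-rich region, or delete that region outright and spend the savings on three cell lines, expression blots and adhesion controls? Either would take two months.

Your second option rests everything on a single wide excision. Such a change can incapacitate sequence it leaves behind, and will do so reproducibly. If the ERK element borders the proline-rich region, all three lines could lose signalling, and you would wrongly pursue that region's SH3-domain partners.

Build the series. Neither a normal blot nor preserved adhesion shows that the segment adjoining a large deletion still works. Make the short deletions 10 to 25 residues each, running without gaps through the region and both sides, and truncate from both ends. Reassign signalling to a flank if only deletions there abolish it and a fragment carrying that flank signals without the proline-rich region. Before naming a partner, replace each essential stretch with unrelated sequence of the same length. Score ERK and adhesion separately, calling the stretch a probable spacer for any activity that the replacement restores.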